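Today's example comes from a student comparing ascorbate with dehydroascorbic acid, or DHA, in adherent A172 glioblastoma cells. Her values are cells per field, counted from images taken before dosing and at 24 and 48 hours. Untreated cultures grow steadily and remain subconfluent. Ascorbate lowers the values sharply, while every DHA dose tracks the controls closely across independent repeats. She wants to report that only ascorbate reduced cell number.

An enzyme-based viability signal follows cell number only while the activity in each cell stays constant. You would need to remember that if she had used the esterase substrate 4-methylumbelliferyl heptanoate. In some glioblastoma lines, its fluorescence can hold steady under DHA even though there are fewer cells. A flat curve from that assay calls for sulforhodamine B protein staining of the same wells, backed by counts.

But look at her units. She counted the cells themselves. However much esterase a cell contains, it enters her total once, so a change in enzyme activity cannot conceal a shortfall. She has no need to add a protein stain.

She can analyze these data in the ordinary way. At each time, she averages the fields within each well, divides the treated mean by the untreated mean, and multiplies by 100. Then she plots those percentages against dose, with confidence intervals from the independent repeats. Her conclusion stands: ascorbate reduced cell number, and DHA produced no detectable reduction in this line over the doses and times she tested.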